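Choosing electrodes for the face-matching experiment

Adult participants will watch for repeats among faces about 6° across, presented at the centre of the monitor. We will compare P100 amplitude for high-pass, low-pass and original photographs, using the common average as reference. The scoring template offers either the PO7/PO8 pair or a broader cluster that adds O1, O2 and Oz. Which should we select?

Each channel records a signed voltage relative to the scalp average, and a cluster averages those voltages. Small, central high-pass faces can drive O1, O2 and Oz negative while lateral sites show a positive P100.

1. Select PO7/PO8 for all conditions. In the broader cluster, opposite signs could cancel and distort the high-pass amplitude, even with Oz removed.
2. Inspect each condition at all five electrodes, through the N170. Findings differ between laboratories, and combining conditions can mask a reversal.
3. Identify a clear positive peak before the N170 in each condition, whatever its rank. Laboratories disagree on whether high-pass peaks are earlier or later, and smaller or larger.
4. Set one window, initially 60 to 140 ms. Extend it for all conditions if any peak reaches a boundary, because a clipped peak gives a wrong value.
5. Withhold the P100 label from any condition lacking a positive lateral peak, since software returns a maximum regardless. Once all conditions pass, export amplitudes from PO7/PO8.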